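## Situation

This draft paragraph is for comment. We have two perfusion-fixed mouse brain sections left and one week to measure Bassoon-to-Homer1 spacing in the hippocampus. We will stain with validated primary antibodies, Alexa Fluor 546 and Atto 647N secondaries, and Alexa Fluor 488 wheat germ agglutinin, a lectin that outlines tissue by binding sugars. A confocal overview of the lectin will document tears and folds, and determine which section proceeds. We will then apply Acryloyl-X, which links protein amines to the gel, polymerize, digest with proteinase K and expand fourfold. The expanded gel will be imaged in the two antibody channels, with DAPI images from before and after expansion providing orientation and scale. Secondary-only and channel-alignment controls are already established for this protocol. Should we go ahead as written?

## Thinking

Let's start with whether the distance is measurable at all. From general knowledge, Bassoon and Homer1 sit roughly 150 nanometers apart, which becomes about 600 after expansion. Confocal lateral resolution is around 250, so side-on synapses should give two distinct bands. The antibodies add perhaps 20 nanometers of positional blur, much of which averages out across synapses.

Could the lectin use up the anchoring reagent? At typical working concentrations, Acryloyl-X is a few hundred micromolar and the lectin is below one micromolar. Even with a dozen or so amines per molecule and some accumulation in the tissue, that is a small demand. Could it instead hold the tissue together and resist expansion? It does bridge sugars, but noncovalently, and digestion and swelling should release those bridges. Any loss of its fluorescence costs you nothing, because its job is finished before gelation.

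The overview is the next thing I wonder about, since it exposes your irreplaceable labels to light. However, a low-magnification scan dwells for microseconds per pixel, and 488 nanometer light excites Alexa 546 weakly and Atto 647N hardly at all. Bleaching should be slight. Surviving lectin fluorescence is also unlikely to contaminate the measurement, since the lasers used for the antibodies barely excite it.

Then there is the signal budget. Fourfold expansion dilutes the label 64-fold by volume, and polymerization and digestion may remove around half. That would worry me with a cyanine such as Alexa 647, but both your dyes are known to survive this chemistry reasonably well, and both targets form dense clusters. DAPI can fade during the washes, but it is routinely reapplied, and matching nuclei gives you the actual expansion factor. A color offset could mimic spacing, but your alignment control covers that.

As for time, two or three days of staining, two for anchoring through expansion, and one for imaging fit within the week. I am fairly confident that none of these mechanisms threatens the result, so go ahead as written.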